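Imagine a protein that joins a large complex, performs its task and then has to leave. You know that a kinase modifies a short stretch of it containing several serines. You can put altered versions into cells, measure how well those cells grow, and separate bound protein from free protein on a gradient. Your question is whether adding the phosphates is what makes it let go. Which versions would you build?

Most of you would remove every serine, expecting the biggest change to give the biggest defect. But suppose that stretch also helps the protein hold on. Remove a few key serines, and it binds but cannot respond to the kinase, so it sticks. Remove the rest, and it may hold so loosely that it leaves by itself. Your cells look fine, and you abandon a correct hypothesis.

So make the smaller mutants on day one, together with the complete one. Start with alanines at the conserved sites your kinase prefers. Add overlapping pairs, a version extending one serine further, and a version with glutamates at the preferred sites. If you cannot choose sites, take each half and the middle. Compare them all with wild type, and chase the one that sticks most.

We know of this reversal from one protein, and the loose grip is an inference, which you can probe by salt extraction. Sometimes redundant sites really do all have to go. That is why you test both kinds of mutant together.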